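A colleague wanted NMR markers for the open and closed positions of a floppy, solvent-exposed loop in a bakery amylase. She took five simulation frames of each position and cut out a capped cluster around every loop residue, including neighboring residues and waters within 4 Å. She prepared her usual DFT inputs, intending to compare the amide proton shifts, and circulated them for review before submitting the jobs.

The most valuable change is to remove the waters from these clusters. An exposed loop, like a free peptide, has different water neighbors in every frame. Five frames cannot average their effects, so the spread within each position may conceal most differences between positions. She should use a continuum alone, such as COSMO with ε = 78.4. Absolute amide proton shifts will worsen, but that bias mostly subtracts out. It may persist where closure replaces a hydrogen bond to water with an internal one.

She should also look beyond amide protons, because atom type does not reliably identify markers. For every nucleus, she should divide the absolute difference between the means by √[(s_open² + s_closed²)/2], where s is the standard deviation across frames, and keep values above 3.29. A quick SPARTA+ or UCBShift-X run should come first, as it may discriminate just as well. Agreement between methods strengthens a candidate.

This advice rests on limited peptide evidence, and findings elsewhere are mixed. Running several clusters with and without water would show whether it holds for her loop.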